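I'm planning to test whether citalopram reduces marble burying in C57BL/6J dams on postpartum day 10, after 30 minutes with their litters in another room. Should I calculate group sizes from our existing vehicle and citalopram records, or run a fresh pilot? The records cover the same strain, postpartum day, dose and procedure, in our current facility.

Reusing figures is risky when they come from animals unlike yours, because you end up predicting the old population. Numbers from nonlactating mice would be a trap. They conceal that dams with pups bury almost nothing, and they can miss a low-dose citalopram effect that appears in separated dams.

That error needs a mismatch between source and subjects, and you have none. Your records describe lactating dams, separated and dosed just as these will be. A fresh pilot would spend animals estimating the same quantities again.

Use the records. Take their standard deviation and the decrease that you want to detect, allow about 16 × (SD / difference)² dams per group for 80% power, and run your usual procedure.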